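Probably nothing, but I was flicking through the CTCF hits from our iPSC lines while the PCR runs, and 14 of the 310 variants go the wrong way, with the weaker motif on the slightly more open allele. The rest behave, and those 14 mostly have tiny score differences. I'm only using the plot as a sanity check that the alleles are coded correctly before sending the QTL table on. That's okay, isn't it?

Yes, that's fine. You have 296 of 310 going the expected way, or about 95%. A global allele flip would reverse the trend, and scrambled coding would bring it toward 50%. A few exceptions are expected because motif scores only approximate binding, especially when the difference between alleles is tiny.

Send the table on, with a line stating the genome build and which allele the effect sign refers to, so that nobody flips it downstream.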